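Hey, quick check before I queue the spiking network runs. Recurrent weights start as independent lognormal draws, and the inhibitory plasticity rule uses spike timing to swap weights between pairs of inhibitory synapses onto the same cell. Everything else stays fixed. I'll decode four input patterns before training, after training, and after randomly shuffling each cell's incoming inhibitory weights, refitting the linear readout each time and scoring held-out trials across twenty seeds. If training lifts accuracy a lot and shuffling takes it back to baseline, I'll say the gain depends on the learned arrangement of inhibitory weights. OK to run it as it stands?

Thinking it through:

The main question is whether shuffling destroys anything besides the learned arrangement. With many inhibitory rules, training changes the total inhibition onto each cell or the spread of its weights, and those changes complicate the interpretation. Here the rule only swaps weights among synapses onto the same cell, so each cell keeps exactly the same set of values. The change in their sum, variance and lognormal tail is zero, both after training and after shuffling.

Because the initial weights are independent draws from a common distribution, a random permutation within each cell yields a network statistically equivalent to an untrained one. A return to baseline is therefore expected by construction. This makes the shuffle a consistency check more than independent evidence, but it does not weaken the claim, since arrangement is the only thing that training can alter. The comparison of trained and untrained accuracy carries the result.

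Firing rates could still change if large weights become paired with more active inhibitory neurons. That would itself be a consequence of arrangement, and the proposed statement does not claim any more specific mechanism. A stale decoder cannot explain the drop because the readout is refitted, and held-out scoring guards against overfitting. As for chance variation, even a spread of ten percentage points in the gain between seeds would give a standard error of only about two points across twenty seeds, which is small beside a large improvement.

Yes, it is fine to run as it stands. If the stated pattern appears, it will support, with high confidence, the conclusion that the gain depends on the learned arrangement of inhibitory weights.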